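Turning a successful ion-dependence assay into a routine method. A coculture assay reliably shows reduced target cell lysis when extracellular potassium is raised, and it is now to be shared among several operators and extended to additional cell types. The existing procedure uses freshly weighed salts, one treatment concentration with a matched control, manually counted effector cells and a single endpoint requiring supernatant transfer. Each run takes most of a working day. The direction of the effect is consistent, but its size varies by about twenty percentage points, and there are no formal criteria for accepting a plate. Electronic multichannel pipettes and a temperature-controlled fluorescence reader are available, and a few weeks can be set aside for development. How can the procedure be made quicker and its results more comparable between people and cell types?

I would replace the supernatant transfer with a kinetic dead-cell dye readout and standardize the effector cells, whose number and condition are the likeliest sources of variation.

Try SYTOX Green at about 0.5 µM in black, clear-bottom plates, reading every five to ten minutes at 37°C in HEPES-buffered medium without phenol red. Dead effectors also stain, so include effectors alone, as well as untreated and detergent-lysed targets, in each solution. If that background is large, prelabel the targets and count deaths by imaging, or use calcein release and accept the transfer.

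Make large, filtered batches of treatment and control solutions, replacing sodium with potassium to keep osmolality constant. Harvest effectors at a fixed culture age, use an automated counter if you can borrow one, and fix the time from harvest to addition. Dispense with a saved pipette program and remix the reservoir between additions, because settling quietly changes the dose.

For each cell type, titrate the effector ratio and choose a ratio and time giving about 40 to 60% control lysis. Run dose responses for potassium and its matched control once per cell type, from a few millimolar upward, then choose a routine concentration where the curves separate most. High doses of added NaCl or choline chloride can themselves block killing by amoebae and hide potassium selectivity. That may not apply to your effectors, so check against ordinary medium. Report protection as the percentage reduction in specific lysis relative to the matched control, alongside the raw values, since percentage point differences depend heavily on that day's killing. Put one reference cell line on every plate.

Reasonable starting criteria are spontaneous death below 10 to 15%, replicate CVs below 15% in the killing controls, a maximum signal at least five times background, and reference line lysis of 35 to 65%. Never accept or reject a plate on the effect in the test cells.

Spend the first week comparing old and new readouts, the second on titrations, and the third having every operator run the same layout on three days. On one day, have them test both a shared effector suspension and their own, which separates preparation differences from pipetting differences. Use those results to set the final limits.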